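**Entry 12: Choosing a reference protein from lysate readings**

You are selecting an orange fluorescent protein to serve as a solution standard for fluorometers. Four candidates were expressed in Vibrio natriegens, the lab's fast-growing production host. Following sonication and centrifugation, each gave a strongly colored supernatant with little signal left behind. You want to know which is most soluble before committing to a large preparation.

Passing all four now could leave you with a suspension of aggregates as your standard. Brightness does not rule out aggregation, and sonication can disperse glowing aggregates so that they escape the spin. So far you know only that the proteins are extractable by sonication.

**Remedy: compare them in mild detergent, without sonicating.**

1. Prepare replicate pellets with identical growth temperature, maturation time and freezing history. Add cultures carrying mEGFP, empty vector and, if available, a known aggregator.
2. Weigh the wet cells and gently vortex them into B-PER at 4 mL per gram, avoiding froth.
3. Rock at room temperature for 15 minutes. Use nuclease throughout if the lysates are stringy.
4. Reserve an unspun portion, and centrifuge the rest for 10 minutes at more than 20,000 × g.
5. Separate the fractions, making the pellet up to the supernatant's volume with B-PER.
6. Measure fluorescence in the linear range and subtract background. Rank by supernatant signal divided by the sum of both signals. That sum should approximate the unspun reading.

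**Validate it in your host.** The approach comes from informal experience with E. coli and B-PER. Laboratories disagree about the effect, its size is unknown, and it may not transfer. Divide a few cultures between detergent and sonication. If mEGFP is fully released by both, a candidate released only by sonication is probably aggregated.

**If mEGFP stays in the pellet,** suspect unbroken cells. Improve lysis for every sample, for example by freezing and thawing, before ranking anything.

**If scores are close,** treat differences below replicate variation as ties. Compare fractions by SDS-PAGE too, since fluorescence overlooks dark, misfolded material.

**Before scaling up,** run size-exclusion chromatography, ideally with light scattering, because gentle extracts can still contain large aggregates. Later use as a tag would also call for the organized smooth endoplasmic reticulum assay and test fusions in mammalian cells. Sonication remains fine for simply harvesting the chosen protein.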